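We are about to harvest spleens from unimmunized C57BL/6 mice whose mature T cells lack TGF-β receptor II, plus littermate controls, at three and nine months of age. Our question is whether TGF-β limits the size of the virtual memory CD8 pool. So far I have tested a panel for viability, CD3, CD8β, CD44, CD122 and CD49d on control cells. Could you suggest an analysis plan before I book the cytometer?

Order one more antibody before harvesting: anti-Ly49C/F/I/H, clone 14B11. Your panel cannot distinguish virtual memory cells from the Ly49+ CD8 Tregs that share their markers. TGF-β restrains the former and supports the latter, so opposing changes could leave the total nearly flat. Controls cannot supply a fixed correction, since the Tregs follow their own rules, peaking in midlife and apparently not needing T-bet.

1. Run 14B11 in an unshared channel, setting the cutoff with naive CD8 cells and confirming signal on NK cells.
2. Identify viable single CD3+ CD8β+ cells, narrow to CD44hi and then CD122hi CD49dlo, and inspect CD122 for a genotype shift.
3. Determine each mouse's Ly49+ proportion, f, and multiply its gate frequency by (1 − f).
4. Compare that frequency, and both subsets' numbers per spleen, between genotypes within each age.

Base your conclusion on the Ly49− cells. This pattern has not been consistent across labs, so reserve cells for fixation and check that Helios is strongly enriched in the Ly49+ subset of your mice.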